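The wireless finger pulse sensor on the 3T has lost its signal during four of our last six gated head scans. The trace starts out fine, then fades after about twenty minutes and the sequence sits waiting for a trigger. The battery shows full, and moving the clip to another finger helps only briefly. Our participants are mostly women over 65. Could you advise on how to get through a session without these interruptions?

The likeliest cause is cold fingers. Blood flow to the hands falls as people lie still in a cool room, especially older women, which fits both the slow fade and the brief improvement on a new finger.

Warm the hand before the scan and keep it in a metal-free mitten or towel, with a blanket over the body and the bore fan turned down. A comfortably warm, MR-safe pack helps, but wrap it, as older skin burns easily. Run the gated sequences first, while the signal is strongest.

The next possibility is pressure, either from a tight clip or from an elbow pressed against the bore. Use the loosest secure fitting and rest the arm straight on padding. Less likely is a battery or wireless fault, since a full indicator doesn't rule out a tired battery.

To tell these apart, feel the hand at the next fade and put the sensor on a colleague's warm finger in the same spot. A good trace points to the participant's circulation. If it stays poor, swap the battery or sensor and call service if that fails.

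Until you've had a few clean sessions, apply MR-compatible ECG electrodes during setup so you can switch gating quickly. Note any switch, because the finger trigger arrives roughly 200 to 300 ms after the R wave.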